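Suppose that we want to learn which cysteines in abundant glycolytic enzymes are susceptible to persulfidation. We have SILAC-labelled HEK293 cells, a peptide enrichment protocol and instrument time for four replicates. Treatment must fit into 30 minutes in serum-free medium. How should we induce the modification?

With so narrow a window, it matters whether a reagent arrives ready to react. One that must first be converted may leave little product, so that susceptible targets appear resistant.

The familiar donors, NaSH and Na₂S, cannot modify reduced thiols directly. Probably in part for that reason, 200 μM for half an hour can raise almost no sites in HEK293 cells, and we might dismiss cysteines that are readily modified. Laboratories disagree, however. Other cells can gain total persulfidation after 1 to 24 hours of sulfide, and why they differ is unknown.

For this map, use 200 μM Na₂S₄ for 30 minutes, which should raise most quantified sites. Normalise to non-cysteine input peptides, since centring the eluate would erase a broad response. Swap labels, require quantification in three replicates, and look for increases of at least 1.3-fold at p ≤ 0.05. Before relying on a sulfide salt, pilot it against vehicle in the same cells and assay, with polysulfide alongside as the positive control.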